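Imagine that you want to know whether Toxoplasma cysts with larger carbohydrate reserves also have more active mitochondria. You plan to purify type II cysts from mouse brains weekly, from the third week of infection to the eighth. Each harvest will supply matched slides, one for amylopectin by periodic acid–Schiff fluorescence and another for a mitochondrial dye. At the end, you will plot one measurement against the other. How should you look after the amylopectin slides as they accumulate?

Settle on one treatment before the first harvest. Fix those slides for half an hour in 4% paraformaldehyde made up in phosphate-buffered saline, and leave them in plain buffer at 4 °C until you stain.

Many of you would reach for methanol at −20 °C, having learned that glycogen leaches into water. But amylopectin granules are insoluble, like starch, and purified mouse brain cysts fixed and stored in methanol actually give less fluorescence. You still see the signal rise and fall over infection. Change methods halfway, though, and some harvests slide down your amylopectin axis for purely technical reasons. That could create a correlation with mitochondrial activity, or hide one.

Why are the methanol cysts dimmer, you ask? The cause is unknown. Fixative, storage liquid and temperature all differ between the procedures, and differences in cyst preparation, staining batch or slide age haven't been excluded. Fortunately, your choice doesn't depend on the explanation. Use paraformaldehyde and cold buffer at every harvest, and build your correlation only from amylopectin slides treated that way.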